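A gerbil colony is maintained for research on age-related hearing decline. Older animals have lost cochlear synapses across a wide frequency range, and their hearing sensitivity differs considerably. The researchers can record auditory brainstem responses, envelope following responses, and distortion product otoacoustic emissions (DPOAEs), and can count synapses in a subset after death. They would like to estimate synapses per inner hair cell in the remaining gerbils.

Begin with what the electrode sees. Brainstem wave 1 adds up auditory nerve fibers firing together, each driven by one synapse. As a simplified model, write A = kN + D, where N is the local synapse count, k reflects each fiber's contribution, and D is activity from elsewhere in the cochlea.

Outer hair cell damage makes k vary among ears, which motivates the customary 80 dB SPL tone. Yet raising the level also increases D, and may conceal deficits that softer sounds reveal. A moderate level can therefore track N better. The mechanism is unresolved, but in mice with broad loss, 60 dB SPL outperforms 80 and rivals the best envelope response. That knowledge comes from one mouse strain, so gerbils need their own level check and coefficients.

First, record wave 1 at 60 dB SPL, making sure the least sensitive ears yield a peak. Average more sweeps before resorting to louder tones. Collect 70 and 80 as separate alternatives, and do not expect a growth slope to improve matters.

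Next, solve for N, giving N = A/k − D/k. This motivates the frequency-matched fit N = b0 + b1 × A + b2 × DPOAE. The last term, emission threshold or level at L2 = 40 dB SPL, represents outer hair cell health. It matters little for wave 1 but belongs in envelope models.

For an optional envelope predictor, present 70 dB SPL tones, rectangularly modulated at 1000 Hz with full depth and 25% duty cycle. Compute 20 log10 of the total amplitude of harmonics one through five, leaving out noise-floor normalization.

Finally, estimate root-mean-square error through repeated ten-fold cross-validation split by gerbil, with level selection confined to training folds. Demand better performance than intercept-only and DPOAE-only fits, and examine residuals across thresholds, frequencies, and exposure histories. Success will neither prove specificity for synapses nor extend to acute focal injury.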